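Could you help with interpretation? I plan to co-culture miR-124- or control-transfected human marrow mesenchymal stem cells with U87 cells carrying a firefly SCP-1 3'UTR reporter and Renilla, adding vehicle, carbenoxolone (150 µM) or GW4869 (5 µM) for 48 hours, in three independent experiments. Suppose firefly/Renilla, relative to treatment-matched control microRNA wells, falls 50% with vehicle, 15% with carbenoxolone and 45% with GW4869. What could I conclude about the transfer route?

I'll start with the sizes of the effects. Carbenoxolone cuts repression from 50% to 15%, removing about 70% of it, whereas GW4869 removes about 10%, which could easily be noise. Repression need not be linear in delivered microRNA, so I wouldn't treat those figures as shares of traffic.

My first concern is whether carbenoxolone could fake a rescue. A general effect on either luciferase should largely cancel, because each value is compared with control microRNA wells given the same drug. Selective loss of donors would not cancel, and 150 µM for 48 hours is a substantial exposure. However, the drug would have to remove most of the donors, or disable silencing in the recipients, to explain this much rescue. The concentration is within the range commonly used to block junctions, and damage on that scale should be visible, so I think channel blockade is likelier. Carbenoxolone does also inhibit pannexins and hemichannels, which limits how precisely I can name the channel.

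Then I wonder how much the GW4869 result excludes. It inhibits neutral sphingomyelinase-dependent exosome release, leaves other vesicle routes available, and may act only partially at 5 µM. That weakens the negative result, but for vesicles to be the main route, carbenoxolone would also have to block most of their delivery, which is a less economical explanation.

I would conclude that functional miR-124 transfer is mostly carbenoxolone-sensitive and most likely occurs through gap junctions, with little evidence for a GW4869-sensitive exosome contribution under these conditions. The remaining 15% could reflect incomplete blockade or another route. I'd check donor survival and confirm that GW4869 reduces vesicle release. To move from supporting gap junctions to establishing them, I'd look for loss of repression after connexin 43 knockdown and across a transwell.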